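## Intact FAM–BHQ1 probe can stay bright in a gel

On a 20% denaturing polyacrylamide gel, an intact 12-nucleotide FAM–BHQ1 RNA is a little over half as bright as its cleavage product. It works as a reporter in solution, where quenching is probably much stronger.

Assuming strong quenching in the gel therefore underestimates cleavage: a sevenfold correction, for example, would make a half-cleaved sample read about 20%. With no correction, it would read about 60%.

One possible explanation is that electrophoresis chemically modifies BHQ1. Another is that the gel extends the RNA, separating dye from quencher. Neither is established, and both call for measuring brightness in your own gel.

## Correct the intact band

This correction is workable, though not shown to be better than others.

1. Identify bands by mobility, comparing active enzyme with inactive-enzyme and no-enzyme controls. For a hammerhead ribozyme, try 0.5 μM probe, 1 μM ribozyme and 4 mM magnesium chloride at 25 °C for 60 minutes.
2. Run a cleavage time course in reaction buffer from time zero to its plateau.
3. Load equal amounts, scan unstained and subtract background.
4. Calculate the brightness factor f as final product intensity divided by starting intact intensity. If cleavage is incomplete, divide by the drop in intact intensity instead, which follows from mass balance if detection is linear.
5. Calculate each sample's fraction cleaved as P/(P + f × S), where P and S are its product and intact band intensities. Confirm that the denominator stays roughly constant across equally loaded lanes.

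## Compare gel and solution quenching

This behaviour is known for one probe on gels run in 1× TBE. It isn't established for other dyes, quenchers, lengths or gel recipes.

To check yours, read equimolar intact and fully cleaved probe in reaction buffer. Stop the reactions, then make a 50:50 mixture, run all three and scan unstained. Compare the product-to-intact brightness ratios. If gel and solution ratios differ, use the gel factor and confirm that the mixture reads about 50%. If they match, the solution factor is adequate. If quenching is also poor in solution, check probe purity and design. This shows whether quenching changes in the gel, but not why.

## When to measure a gel factor

If you read cleavage directly in solution, calibrate with standards in that solution, using intact probe plus inactive enzyme as background. If your substrate has no quencher and its label is equally bright in both bands, use P/(P + S).

If you need the fraction cleaved from a quenched probe's gel bands, measure f under your own gel conditions and apply it.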